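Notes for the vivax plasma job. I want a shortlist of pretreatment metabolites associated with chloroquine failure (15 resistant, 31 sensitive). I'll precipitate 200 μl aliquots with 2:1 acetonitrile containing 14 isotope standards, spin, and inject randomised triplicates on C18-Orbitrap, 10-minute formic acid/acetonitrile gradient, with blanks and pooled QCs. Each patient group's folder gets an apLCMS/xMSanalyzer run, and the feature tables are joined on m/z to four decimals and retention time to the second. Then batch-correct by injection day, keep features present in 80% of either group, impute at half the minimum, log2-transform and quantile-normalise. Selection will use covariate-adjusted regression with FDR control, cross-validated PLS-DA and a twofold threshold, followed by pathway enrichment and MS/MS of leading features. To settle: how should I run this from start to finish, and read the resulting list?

I'll ask what each step could do differently to the two groups. Acetonitrile drags some bound metabolites down with the protein, tubes and anticoagulant contribute background ions, and formic acid promotes adducts. The isotope standards add peaks of their own, and a short gradient encourages ion suppression. To create a false twofold hit, these would need to track outcome, which is unlikely with matching collection tubes and randomised injections.

The folders, however, track outcome perfectly. Each software run decides which peaks to keep and calculates its own consensus masses and retention times. At m/z 300, the fourth decimal is about 0.3 ppm, and the two runs can easily disagree by that much, or by a second in retention time. My exact join will therefore split many, possibly most, shared metabolites into two rows, each missing from one entire group.

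The later steps make this worse. Both rows pass the filter of 80% in either group, and half-minimum imputation turns their gaps into large, consistent differences. Day correction and quantile normalisation cannot reunite them. Regression will give tiny adjusted p-values, and PLS-DA will cross-validate almost perfectly because the labels are already written into the table. Even MS/MS will identify real molecules whose differences are false.

So I shouldn't interpret a list made this way. I'll keep the bench work, but process all 46 patients, QCs and blanks together without group labels, using one alignment with tolerances set from the standards, followed by weak-signal recovery. Each detected standard ion should occupy one row across both groups. Then I'll remove background and unstable features, collapse triplicates to patients, and correct, filter, impute and normalise as planned, keeping feature selection inside cross-validation. I'll check leading hits in the raw ion chromatograms, especially all-or-none ones, before enrichment and MS/MS. The resulting list will probably be much shorter, possibly empty, and will contain candidate associations with chloroquine failure.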